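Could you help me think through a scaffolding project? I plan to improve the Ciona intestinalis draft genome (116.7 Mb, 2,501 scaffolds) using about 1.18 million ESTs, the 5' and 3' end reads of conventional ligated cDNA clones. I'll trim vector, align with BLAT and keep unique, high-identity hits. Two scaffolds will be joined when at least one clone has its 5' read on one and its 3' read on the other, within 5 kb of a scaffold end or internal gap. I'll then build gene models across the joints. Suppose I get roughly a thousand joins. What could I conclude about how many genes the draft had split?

What each join records is that two reads share a clone name and align to different scaffolds. A split gene produces that signal, but so does a clone in which two unrelated cDNAs were ligated together, or a mistracked read pair. Unique, high-identity alignment doesn't help, because both halves of a chimera are real transcripts.

Consider what you would see if the draft had split no genes at all. You have up to about 590,000 clones, so perhaps 400,000 usable pairs. At a rough chimera rate of 0.5–2%, that gives 2,000–8,000 false pairs, nearly all spanning different scaffolds. Your 5 kb rule removes fewer than you might hope. The ends of 2,501 scaffolds cover up to 25 Mb, about a fifth of the assembly, and internal gaps add more. If 20–40% of reads fall in eligible regions, both reads qualify in roughly 4–16% of chimeras, giving about 80–1,300 false links. These are rough figures, but they reach the size of your whole result.

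Accepting a single clone makes this worse. Many clones from a real split gene collapse into one join, whereas almost every chimera creates a new one. Building a gene model across the joint provides no independent check, since it uses the same reads.

A thousand joins would therefore be a list of candidates, probably with a substantial false fraction, and would not show that a thousand genes had been split. Require at least two independent clones, preferably from different libraries, with consistent orientation, and check whether both halves match successive parts of one homologous protein. Estimate the background from pairs that link the interiors of different long scaffolds, and verify a sample of joins by RT-PCR or genomic mate pairs. Then count distinct genes among the supported joins, since one gene can span several scaffolds. That count will be a lower bound, because poorly expressed split genes will be missed.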